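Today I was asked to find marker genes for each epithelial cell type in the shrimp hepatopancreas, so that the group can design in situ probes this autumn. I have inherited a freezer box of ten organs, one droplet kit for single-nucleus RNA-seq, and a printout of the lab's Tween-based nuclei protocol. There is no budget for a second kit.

My markers depend on intact nuclei, and that printout could cost me them. These organs will release nuclei simply by thawing in buffer, so Tween would be working on nuclei that are already bare. I'll drop it entirely.

I'll thaw small pieces directly in cold salt-Tris, mince for a minute, pipette for another, and go straight through 40 µm and then 20 µm strainers to catch debris. Since the support for this is only qualitative, I want to see smooth, whole nuclei in a stained test preparation before I open the kit.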